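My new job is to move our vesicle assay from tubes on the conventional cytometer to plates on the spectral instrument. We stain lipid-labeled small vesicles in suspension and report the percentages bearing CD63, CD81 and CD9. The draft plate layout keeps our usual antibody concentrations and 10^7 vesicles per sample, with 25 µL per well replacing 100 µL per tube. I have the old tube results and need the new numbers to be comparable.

Each positive event is a vesicle that bound enough antibody during incubation, so changing detectors cannot guarantee equivalent staining. My smaller wells could cut CD63 positivity roughly fourfold without disturbing CD81 or CD9, and doubled antibody might not compensate. The evidence is limited, so I will check every marker on the spectral instrument itself: 25 versus 100 µL, 2.5 versus 10 million vesicles, and 2.5–20 µg/mL antibody with corresponding isotypes. I will approve a well recipe only if its percentage stops climbing with more volume, fewer vesicles and more antibody.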